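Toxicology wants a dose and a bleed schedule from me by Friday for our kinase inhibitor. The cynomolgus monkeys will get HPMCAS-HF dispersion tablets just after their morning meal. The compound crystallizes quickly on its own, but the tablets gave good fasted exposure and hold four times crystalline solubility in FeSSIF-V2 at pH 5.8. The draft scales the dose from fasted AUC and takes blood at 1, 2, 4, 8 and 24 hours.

Release from HPMCAS-HF can collapse between pH 5.8 and 5.5, and a fed monkey's intestine reportedly spans about 5–6. My one curve therefore covers only the favorable end. Lower down, the drug could crystallize inside wet, undissolved polymer, and higher pH downstream might not recover it.

Before choosing a dose, I need tablets run in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, in triplicate, for five hours at 75 rpm, alongside FaSSIF and a crystalline control. I'll measure crystalline solubility, Cs, in each medium, load at least twice that, and divide dissolved concentration by Cs. The leftover solids go for X-ray diffraction.

If that ratio stays around 1 or less at pH 5.0–5.5 while the control ignores pH, scaling from fasted AUC risks underexposure, especially if I find crystals. The peak could also fall unseen between our last two bleeds. I'd add 12, 16, 20 and 48 hours.

The evidence is too thin to supply a dose correction, so I'd settle the dose with a fed/fasted crossover that includes crystalline drug.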